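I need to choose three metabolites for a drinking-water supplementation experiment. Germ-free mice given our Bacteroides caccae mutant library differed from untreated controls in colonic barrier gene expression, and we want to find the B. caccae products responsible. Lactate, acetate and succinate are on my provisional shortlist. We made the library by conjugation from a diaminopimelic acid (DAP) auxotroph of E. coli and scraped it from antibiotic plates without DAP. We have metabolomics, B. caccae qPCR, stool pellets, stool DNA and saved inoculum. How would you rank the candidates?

Ranking by fold change now could commit you to studying E. coli products. The conjugation donor can persist on those plates and be collected with the mutants. If it can grow in the mice, it may reach around a billion cells per gram without registering in your B. caccae assay. Both your shortlist and the host response could then reflect the donor or an interaction. The frequency of such carryover is unknown, so let your own samples decide.

First, and most importantly, send the stool DNA for shotgun species profiling. E. coli qPCR is the minimum substitute. Run germ-free stool, extraction blanks and a donor-spiked positive in parallel. Because dead cells from a recent gavage can leave DNA, back up any hit with culture as well as donor-specific markers.

Second, grow the saved inoculum aerobically on DAP-supplemented and unsupplemented agar. B. caccae will not grow. DAP-dependent colonies suggest surviving donor, and DAP-independent ones suggest escape or another contaminant. Empty plates from N library cells put the culturable donor fraction below roughly 3/N at 95% confidence, but cannot clear the animals.

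Third, calculate each organism's abundance by multiplying its fraction of bacterial reads, corrected for genome size, by the flow cytometry count of cells per gram.

Fourth, let the findings govern the ranking. If B. caccae alone is detected, record monocolonisation and the detection limit, then rank by effect size, consistency and association with barrier gene expression. If donor is present, record a mixed exposure with both loads. All three of your candidates would be in doubt, as would formate, ethanol and ethanolamine. See whether they follow donor abundance, remembering that they can be donor products even if they do not. Choose among differences that recur, together with the host response, in mice given pure B. caccae. Without testing, refer only to animals given the library and acknowledge possible carryover.

Finally, before reusing a contaminated library, apply a second, independent counterselection that spares B. caccae, and verify its purity and insertion diversity again.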